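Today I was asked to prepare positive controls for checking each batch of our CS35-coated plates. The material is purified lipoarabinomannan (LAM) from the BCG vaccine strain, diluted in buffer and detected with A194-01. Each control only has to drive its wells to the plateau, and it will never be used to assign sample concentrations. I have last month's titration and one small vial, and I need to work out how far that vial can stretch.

I will deacylate an aliquot, since esters probably conceal many termini these antibodies need, and simply diluting native LAM wastes those sites. I will try 0.25 N NaOH for two hours at 37 °C, then neutralize and desalt. The fatty acids go too, which is acceptable because antibody capture needs no adsorption to plastic. Roughly a tenth as much antigen might then reach the plateau. That is uncertain for this preparation, so I will titrate it beside mock-treated LAM at matched carbohydrate concentrations before fixing the dose.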